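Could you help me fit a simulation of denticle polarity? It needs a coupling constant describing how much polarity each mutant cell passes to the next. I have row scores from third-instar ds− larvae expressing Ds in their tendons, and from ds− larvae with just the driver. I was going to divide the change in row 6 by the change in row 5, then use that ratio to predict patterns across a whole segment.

Your numerator needs correcting first. Row 6 can change even where Ds cannot signal, and your simulation would turn that change into coupling.

1. Cross the same driver and transgene into ft− animals, which lack the partner Ds binds.
2. Score driver-only ft− animals as their separate reference.
3. For both rows, calculate the change within ds− minus the change within ft−, assuming nonspecific effects are alike.
4. Form your ratio from these remainders, bootstrapping whole larvae.

If the interval includes zero, keep a model without relay, and use the upper bound to explore weak coupling.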